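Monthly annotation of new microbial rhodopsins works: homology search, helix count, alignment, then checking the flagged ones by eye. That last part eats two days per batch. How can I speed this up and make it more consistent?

Turn the checks you make by eye into scripted rules on a fixed reference alignment, and review only the exceptions. Build a curated seed covering the families you encounter, make a profile HMM, and add each batch with hmmalign so that positions stay comparable between months. Give heliorhodopsins their own profile.

For each sequence, report coverage of all seven helices, the retinal-binding lysine in the seventh, and the residues matching bacteriorhodopsin 85, 89 and 96, which suggest function. Let alignment coverage overrule helix counts, since predictors often miss or merge helices and some real rhodopsins have eight. Even a well-rated predictor can repeat one mistake across a family, creating many false flags. Performance varies between datasets and yours may be fine, so test several on well-characterized members of each subfamily, with signal peptides removed, and keep the best or a consensus.

As starting rules, accept sequences with at least 90% core coverage, the lysine and no large helical gaps. Label those running off a contig as partial, and put complete ones lacking the lysine in their own class, since they can be real. Review the remainder, one representative per cluster at about 95% identity, splitting clusters whose key residues differ. Save structure prediction for the few that stay ambiguous.

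Before switching, run two or three past batches and tune the thresholds against your manual calls. Then store every decision with a reason code so that repeat sequences never need reviewing, and spot-check about twenty automatic calls each month.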